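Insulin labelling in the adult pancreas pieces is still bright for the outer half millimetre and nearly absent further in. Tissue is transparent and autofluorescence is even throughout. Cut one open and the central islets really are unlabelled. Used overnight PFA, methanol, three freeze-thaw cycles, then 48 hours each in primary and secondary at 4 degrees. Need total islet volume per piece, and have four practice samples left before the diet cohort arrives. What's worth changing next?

I'd change the antibody incubations first, making them longer and warmer. Your cut piece points to poor penetration, and 48 hours at 4 degrees is short for adult pancreas. Next likeliest is antibody depletion, since the outer islets contain enough insulin to soak up a lot, followed by overfixation.

First, restain sections from the centre of the piece you opened, after rehydrating it. If secondary alone lights up the islets, the primary got in and the secondary was limiting. If they need both antibodies, primary delivery failed. If neither works while outer islets stain, suspect fixation or epitope damage.

As a new baseline, permeabilise and block for two days, then give five to seven days in each antibody at 37 degrees with rocking. Use PBS with 0.5% Triton X-100, 5% DMSO, 5% serum and 0.02% azide, allowing 3 to 5 ml per piece. Wash for one to two days after each antibody, and spin the secondary to remove aggregates that could be counted as small islets.

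I'd use the four samples like this:

- Give the first the new baseline at your current antibody concentrations.
- Give the second the same, but double both concentrations and replace the solutions halfway. Improvement over the first indicates that supply was limiting.
- Cut the third into slabs about 1 mm thick and use the baseline. Your existing half millimetre of penetration from each face should already nearly cover these.
- Save the fourth to repeat the winner at the largest size you expect. If it isn't fixed yet, two to three hours in PFA is worth trying if penetration remains marginal.

Judge success by plotting islet intensity against depth and restaining central sections for missed islets. If intact pieces still fade centrally, use slabs for the cohort, image them all and sum the volumes. Incomplete labelling could bias your comparison, because the diet may increase both fat and islet size. Also, insulin measures beta cell volume, so report it that way or add glucagon and somatostatin for whole islets.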